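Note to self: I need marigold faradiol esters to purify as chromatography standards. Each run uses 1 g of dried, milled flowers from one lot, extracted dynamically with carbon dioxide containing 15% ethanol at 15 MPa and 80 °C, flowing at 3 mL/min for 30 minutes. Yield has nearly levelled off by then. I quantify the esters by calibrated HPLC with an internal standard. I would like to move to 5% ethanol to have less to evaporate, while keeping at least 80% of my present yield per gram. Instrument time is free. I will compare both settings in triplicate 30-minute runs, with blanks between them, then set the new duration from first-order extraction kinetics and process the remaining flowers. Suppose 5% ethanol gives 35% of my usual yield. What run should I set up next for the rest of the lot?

If my usual yield is close to everything extractable, recovering 35% in 30 minutes gives a first-order rate constant of about 0.014 per minute. Reaching 80% would then take about 112 minutes. The time is free, but ethanol flows into the collection vessel throughout. Taking the percentages as fractions of the pumped volume, 0.15 mL/min for 112 minutes is nearly 17 mL, whereas my present run uses 0.45 mL/min for 30 minutes, or 13.5 mL. I would evaporate more solvent to get less product.

Could that projection be too gloomy? The missing esters are unlikely to have decomposed, since the temperature is unchanged and less ethanol would hardly encourage transesterification. Some might have deposited in the outlet as the carbon dioxide expanded, but recovering them would take rinse solvent, which also needs evaporating. Most probably they are still in the flowers, because carbon dioxide at 15 MPa and 80 °C has a fairly low density and is a weak solvent for such heavy molecules.

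If solubility is the limit, yield could rise linearly instead of tailing off. That favourable case reaches 80% in about 69 minutes and uses 10.3 mL of ethanol. My triplicates at one time point cannot distinguish the two curves, so 5% offers a modest saving at best and may well cost me extra.

At 15%, meanwhile, the yield has nearly levelled off by 30 minutes, so the last part of the run adds mostly ethanol. If that run is 90 to 95% complete, first-order kinetics put an 18-minute run at roughly 83 to 88% of my present yield, using 8.1 mL. That beats even the linear case at 5%.

I am fairly sure that shortening the run is the better route, though less sure of the exact cutoff. I will keep 15% ethanol and run for 18 minutes. On the first gram only, I will collect minutes 18 to 30 separately and assay both fractions, extending the remaining runs if the first holds under 80% of the total.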